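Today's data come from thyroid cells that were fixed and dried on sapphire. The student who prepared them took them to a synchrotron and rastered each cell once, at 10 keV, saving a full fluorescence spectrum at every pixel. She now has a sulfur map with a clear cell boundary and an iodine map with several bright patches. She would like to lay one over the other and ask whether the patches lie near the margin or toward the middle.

Before we approve an overlay, let us recall when one can mislead us. Sometimes a heavy label needs about 15 keV, and the outline comes from a separate pass near 5 keV. Even a fixed, dried cell can shrink during that softer exposure, possibly because the dose is higher. If the label is mapped afterwards, it appears too far inside the earlier outline, and no substrate marker can repair that. In such experiments, we record the label first and the outline last. Laboratories have had mixed experiences with this shrinkage, so you would check for it with photographs before and after.

Now look at how these cells were measured. Each had one pass at 10 keV. The sulfur and iodine values in any pixel came from the same spectrum, so the cell had no opportunity to change between the two maps.

She should therefore go ahead. She fits the spectra, overlays the two channels directly, and measures each patch's distance from the boundary. Her outline is already clear, and she needs no further scan.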